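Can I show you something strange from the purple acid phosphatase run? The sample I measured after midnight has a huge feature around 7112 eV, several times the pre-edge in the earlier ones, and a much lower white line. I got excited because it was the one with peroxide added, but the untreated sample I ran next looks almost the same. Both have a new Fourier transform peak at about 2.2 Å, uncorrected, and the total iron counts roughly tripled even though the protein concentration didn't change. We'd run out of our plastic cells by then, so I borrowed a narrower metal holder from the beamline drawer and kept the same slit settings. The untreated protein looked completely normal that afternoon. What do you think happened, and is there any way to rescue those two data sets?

Your beam was almost certainly hitting the borrowed holder, which is probably steel. Metallic iron has a strong edge shoulder at 7112 eV, a weak white line and an iron-iron peak near 2.2 Å before phase correction. A narrower opening with unchanged slits explains the extra counts, and the matching untreated sample shows that peroxide isn't responsible.

The quickest check is to overlay your spectra with the iron foil, remembering that stainless steel can look different, especially in the outer shells. If you saved full detector spectra, chromium fluorescence at 5.4 keV would point to stainless. The decisive test is to run that holder with buffer alone at the same position and slit settings.

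If the samples are still frozen, remeasuring is the best rescue. Scan the holder horizontally and vertically to find the opening, then close the slits until the beam clears it comfortably. At 45 degrees, the footprint is about 1.4 times wider and the holder's thickness narrows the clear path. Scattered X-rays can still excite the steel, so confirm that the buffer blank has no iron edge. If it has one, mask the metal with high-purity, iron-free foil or make fresh samples in plastic cells. Use unexposed spots, and avoid thawing the peroxide sample to transfer it.

Rescuing the existing files is less promising, because about two thirds of the signal is holder. Try subtracting the afternoon untreated spectrum from the nighttime one, using counts divided by incident intensity before edge normalization, to estimate the holder spectrum. Then scale and subtract that from the peroxide data. This estimate, or a measured blank, is better than foil because thick steel fluorescence is distorted by self-absorption.

Vary the scale by about 10% and see what survives. A large edge or white line change might be qualitatively useful, but I wouldn't publish pre-edge areas or EXAFS distances from it. Your afternoon control still stands, so give the peroxide sample priority for any spare beamtime.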